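Cell biologists naturally assume that if lipid cannot pass between cells across a porous insert, transfer requires contact. Yet unfiltered medium from the donor cells can deliver it, possibly in carriers too large for the pores.

Protein analysts likewise trust an overnight digest whose peptides are cleanly cut. With protein aggregated on beads, a room-temperature digest can look excellent while missing many proteins, perhaps because the enzyme cannot reach them. Each apparent absence may really be a failure of delivery.

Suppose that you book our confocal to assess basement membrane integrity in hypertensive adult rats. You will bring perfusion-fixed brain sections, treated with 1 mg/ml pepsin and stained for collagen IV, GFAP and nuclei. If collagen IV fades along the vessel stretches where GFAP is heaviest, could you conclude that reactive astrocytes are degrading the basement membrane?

This would be another negative result obtained across a possible barrier. The antibody must pass astrocyte processes, much as carriers must pass pores or an enzyme must enter an aggregate. Obstruction here is untested, but you could end up reporting intact membrane as destroyed.

Healthy rats also often show weak or absent collagen IV on GFAP-rich segments, despite pepsin. Such gaps don't establish degradation, and a collagen mask will tend to understate astrocyte coverage too. With these stains alone, describe the pattern qualitatively. To quantify it, bring normotensive controls and an independent vessel label. Show us that the label continues through heavy wrapping and preserves GFAP, because in mice tomato lectin can be patchy and fluorescent gelatin can reduce GFAP-positive area.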